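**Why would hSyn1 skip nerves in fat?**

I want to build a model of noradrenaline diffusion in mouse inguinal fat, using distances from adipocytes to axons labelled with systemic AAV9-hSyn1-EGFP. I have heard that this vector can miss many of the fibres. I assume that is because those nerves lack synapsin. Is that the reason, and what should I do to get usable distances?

**Best answer**

It can miss both tyrosine hydroxylase (TH) and CGRP axons, which would inflate your distances. The cause is unsettled, but most local nerves do appear to contain synapsin 1. The promoter may be too restrictive, or the dose or batch may supply too little reporter for thin fibres. Results also differ between labs, so co-stain a pilot for GFP, TH and CGRP, with a saline control. Keep hSyn1 if it covers the TH axons your model needs. Otherwise test EF1α under matched conditions, and use it if it labels them.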